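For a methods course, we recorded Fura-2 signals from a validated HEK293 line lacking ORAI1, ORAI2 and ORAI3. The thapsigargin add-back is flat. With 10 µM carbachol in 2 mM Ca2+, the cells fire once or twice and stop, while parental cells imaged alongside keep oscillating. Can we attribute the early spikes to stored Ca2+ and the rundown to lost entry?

Yes, and the reading follows from a Ca2+ balance. Let the store begin at S₀, lose a net amount L from the cell per spike, and regain an amount E through entry per cycle. Treating these as roughly constant gives

Sₙ = S₀ − n(L − E).

Spiking ends when the store falls below a threshold S*.

A flat add-back would not justify setting E to zero if a dominant-negative pore mutant were suppressing native channels. Those channels apparently can pass enough undetected Ca2+ to offset L. Your cells lack all three isoforms, however, so no ORAI channels remain to supply that trickle. They are already the zero-entry reference, recorded in the oscillation assay itself.

Set E ≈ 0, which gives n ≈ (S₀ − S*)/L. The initial store pays for a few spikes, and then the cell falls quiet. Parental cells replace their losses and continue.

Report spike counts and response fractions per coverslip, and conclude that sustained oscillations require ORAI-mediated entry under these conditions.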